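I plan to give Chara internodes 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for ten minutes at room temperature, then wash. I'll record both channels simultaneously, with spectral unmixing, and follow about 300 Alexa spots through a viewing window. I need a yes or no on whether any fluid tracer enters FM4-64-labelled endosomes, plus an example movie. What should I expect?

The usual worry is that streaming shifts particles between channels, but simultaneous recording takes care of that.

A subtler issue is that your labels cross a barrier, and restricted delivery makes responses look smaller than they are. A reagent aimed at the inner face of a transporter, for example, can seem only partly effective because too little gets through the cell membrane.

Something similar may well happen in your cells. The wall probably slows the dyes unequally, and a short warm pulse leaves a large minority of Alexa spots without FM4-64. Anyone measuring percentage overlap or proposing sorting should first load both dyes for 45 minutes on ice.

To mislead, though, those single-coloured spots have to enter your conclusion, and you ask only whether any endosomes hold both. A delayed dye reduces their number but cannot create false ones, and plenty remain. Expect a yes, with roughly half your spots showing two colours moving together. Keep your warm pulse and record the movie.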